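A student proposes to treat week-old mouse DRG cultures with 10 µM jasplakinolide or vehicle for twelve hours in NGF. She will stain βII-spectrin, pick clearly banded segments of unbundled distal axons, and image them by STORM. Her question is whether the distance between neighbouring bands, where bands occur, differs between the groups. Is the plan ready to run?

Choosing specimens for their good staining normally invites suspicion, because anything that has lost its stain is excluded. This drug does cause such loss. Unlike twelve-hour NGF withdrawal, which disorders spectrin without reducing coverage, it leaves most regions periodic and some depleted. A claim about overall preservation would therefore need separate measurements of coverage and order.

For the exclusion to mislead, however, the omitted stretches must belong to the population being described. She is asking about spacing where bands exist. An empty stretch has no spacing to contribute, so even frequent gaps cannot alter her answer.

The plan is ready. Her distal sampling suits it, since proximal axons appear poorly periodic even when healthy. She should bin localisations at 10 nm, autocorrelate each segment, and compare the position of the peak near 190 nm between groups.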